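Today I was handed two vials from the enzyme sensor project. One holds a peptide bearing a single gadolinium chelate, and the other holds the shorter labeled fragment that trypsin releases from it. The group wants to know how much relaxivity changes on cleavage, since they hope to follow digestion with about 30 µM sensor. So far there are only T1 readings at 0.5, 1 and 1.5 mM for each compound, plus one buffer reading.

I could fit two slopes and divide, but that assumes each compound relaxes water as efficiently at 30 µM as at 1 mM. Peptide conjugates can gather into assemblies, even when they are small and hydrophilic. Assemblies rotate slowly, so millimolar relaxivity can be about double the dilute figure. If the intact sensor assembles and the fragment does not, I could report a cleavage response that largely vanishes in use.

So I need about two decades of concentration. I will have both stocks assayed for Gd, then make 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM solutions if solubility allows. I will add 0.03 mM to match the assay, and hold field and temperature fixed.

One buffer reading will not do. My weakest samples will add only about a tenth of a reciprocal second to a background several times larger, so I will replicate them and the blank. A drift that follows 1/c should send me back to the blank.

Then comes the calculation that decides everything. For each tube, I will subtract the buffer's 1/T1 from the sample's 1/T1, both in s⁻¹, and divide by mM Gd. Those individual r1 values go on a logarithmic concentration axis with error bars.

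A level plot means I can quote a slope. A climbing plot means I report the whole curve, label every value with its concentration, and read the unassociated value from the low plateau. If it never levels off, my lowest trustworthy point is probably a ceiling. Both molecules carry one Gd, so I can compare them directly near 30 µM.

I should not presume association, since the evidence for it is sparse and indirect. If r1 climbs, I will request a variable-field measurement on a strong sample and look for a hump around 40 MHz. My conclusion will apply only to buffer.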